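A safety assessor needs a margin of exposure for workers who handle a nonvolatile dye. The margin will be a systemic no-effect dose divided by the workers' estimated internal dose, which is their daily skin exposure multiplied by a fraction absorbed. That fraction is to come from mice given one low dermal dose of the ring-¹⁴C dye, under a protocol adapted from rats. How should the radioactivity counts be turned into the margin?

Trap the mice's expired CO₂ and volatiles, and include them in the fraction absorbed. The reason follows from where label goes.

Of an applied dose D, the part that enters the body ends up in excreta (E), tissues away from the dose site (T) or breath (B). Therefore f = (E + T + B)/D. With no-effect dose N and skin exposure X, the margin is M = N/(Xf).

Counting only excreta and tissues sets B to zero, which multiplies M by (E + T + B)/(E + T). If breath held a fifth of the absorbed label, the margin would look 25% safer than it is.

Neither low volatility nor rat data establish that B is zero. With at least one nonvolatile, ring-labelled compound, mice exhale several percent of the dose while rats exhale almost none, so B has to be measured for this dye.

Draw air from individual glass chambers through two isopropanol traps and then two 1 N NaOH traps on wet ice throughout the study. Sum their scintillation counts as B, and calculate M from the three-term fraction.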